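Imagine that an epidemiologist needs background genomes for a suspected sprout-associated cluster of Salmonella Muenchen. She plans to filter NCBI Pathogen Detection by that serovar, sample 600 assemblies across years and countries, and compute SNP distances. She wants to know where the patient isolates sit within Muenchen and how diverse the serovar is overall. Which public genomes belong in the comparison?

Start with how a record gets its name. SeqSero2 infers O and flagellar antigens from sequence data, and the database stores the serovar matching that combination. A filter therefore returns the outcome of one earlier run. Another run need not match: locally, about a twentieth of stored Muenchen assemblies come out as something else, mainly Valdosta. Version, settings or input type might be responsible, but that is conjecture. Since the Valdosta group clusters apart, including it would distort her picture of Muenchen's diversity.

The main step follows directly. She should run SeqSero2 herself on both reads and assemblies, retaining genomes for which both say Muenchen. If the two differ, the answer depends on input or mode, and she needs to look at the antigen genes before renaming anything.

Next, because a name is assembled from separate antigens, two serovars in one sample can yield a third name. She should therefore set aside samples with multiple bettercallsal calls and SISTR quality warnings before interpreting any change.

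Finally, an unmixed genome that twice receives the same new name ought to resemble that serovar in both the distinguishing antigen and the wider genome. For Valdosta, that antigen is encoded by fliC. She should build a fliC tree and cluster the core genome MLST profiles and the pangenome, with Muenchen and Valdosta references. SISTR's core genome serovar label cannot stand in for this, because it reads Muenchen even where SISTR's overall call is Valdosta. Nor is clustering enough alone: genomes named Umbadah only by bettercallsal join Umbadah in the pangenome tree, yet stay with Muenchen in the O-antigen rfb tree.

Is agreement certain to give the true serovar? It is not, and a closer match to antisera remains to be shown. As a working choice, she should drop groups that local calls, the antigen tree and genome clustering all assign elsewhere, flag those supported only by similarity as unresolved, and use the confirmed Muenchen as her background.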